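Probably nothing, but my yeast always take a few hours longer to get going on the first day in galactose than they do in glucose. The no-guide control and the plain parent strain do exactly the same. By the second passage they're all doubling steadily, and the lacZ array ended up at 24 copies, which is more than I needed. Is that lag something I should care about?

No, that lag is normal. Yeast coming from glucose need several hours to lift glucose repression and make the galactose enzymes. Your parent and no-guide control do the same, so it reflects the sugar change and not the nicking.

If you ever want a quicker start, pregrow overnight in 2% raffinose and then add galactose to 2%. Otherwise, keep the protocol as it is.

With 24 copies, you can move the cells back to glucose to stop induction, confirm the copy number in a few single colonies and freeze your chosen clone.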